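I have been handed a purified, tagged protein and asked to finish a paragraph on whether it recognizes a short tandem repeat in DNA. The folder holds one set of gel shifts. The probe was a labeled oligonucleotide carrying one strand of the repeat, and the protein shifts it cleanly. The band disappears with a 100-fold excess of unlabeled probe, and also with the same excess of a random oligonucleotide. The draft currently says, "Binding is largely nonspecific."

Would a selective protein have given a different gel? With limiting protein and saturating probe, the surviving signal is about 1/(1 + x/r), where x is the fold excess and r is the competitor's dissociation constant (Kd) over the probe's. Random DNA that binds ten times more weakly would leave 9%, which I could easily read as an empty lane. Worse, nobody tested the complementary strand. If that is the real target, no amount of titrating these two oligonucleotides will reveal it.

So I need direct affinities for each strand alone, the duplex, and scrambled controls of matching length and composition. I will also vary the repeat count at fixed total length until binding plateaus, since a lone copy might give a false negative.

Surface plasmon resonance will do. I will capture biotinylated DNAs at equal, low density, around 60 response units, then run a blank and 50, 100, 200, 400 and 800 nM protein, with three minutes of association and ten of dissociation. If that range fails to bracket a Kd, I will move it.

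I will fit equilibrium responses to R = Rmax × P/(Kd + P), with P the protein concentration, or take koff/kon if simple kinetics fit. Repeats offer several sites, so I will express preference as a ratio of apparent Kd values. Anything too weak to fit gets only a lower bound on Kd.

The tag alone must not bind, and a binding-site mutant, if we have one, should bind less. Should sensor and gel disagree, I will redo the shift with the tightest binder, subsaturating protein and graded competitor.

I don't know how often gels like this hide a strong preference, and similar affinities would support the draft for these sequences. For now I am changing it to: "The protein binds DNA, including unrelated DNA supplied in excess. Its sequence preference is undetermined."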